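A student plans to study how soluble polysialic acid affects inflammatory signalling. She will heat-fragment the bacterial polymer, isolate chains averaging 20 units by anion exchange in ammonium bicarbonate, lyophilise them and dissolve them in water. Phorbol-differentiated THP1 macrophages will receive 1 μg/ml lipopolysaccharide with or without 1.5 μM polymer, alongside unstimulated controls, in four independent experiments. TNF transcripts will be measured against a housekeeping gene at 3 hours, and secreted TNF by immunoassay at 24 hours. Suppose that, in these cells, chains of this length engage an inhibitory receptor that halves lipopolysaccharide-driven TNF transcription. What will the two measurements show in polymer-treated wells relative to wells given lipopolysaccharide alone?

Let's begin with what this kind of assay assumes. Lipopolysaccharide inhibition tests are usually run with clean, soluble drugs or proteins, and they rely on the additive being harmless, carrying nothing active with it and leaving the readout alone. We have a bacterial polyanion, so we should check whether it qualifies.

Could it simply make the cells sick? At roughly 310 daltons per residue, a 20-unit chain is about 6 kilodaltons, so we are adding roughly 9 μg/ml, or 30 μM sialic acid residues. That is far too little to disturb osmolarity or deplete calcium, and this sugar chain, which mammals also make, lacks the membrane-damaging character of polycations. Ammonium bicarbonate is volatile and largely leaves during lyophilisation. Even one ammonium ion retained per residue gives only about 30 μM, whereas lysosomal disturbance generally needs millimolar levels. We would need substantial cell injury to mimic a halving of TNF, and nothing here supplies it. Simple cell loss would also cancel out of the housekeeping-normalised transcript measurement.

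What about endotoxin from the bacterial source? Even 1% contamination by mass would add only about 0.09 μg/ml to a dose of 1 μg/ml that is already near saturation. It could matter in wells given polymer alone, but it would hardly shift our comparison.

We should also ask whether an early transcriptional effect survives to 24 hours. Most TNF is released in the first several hours, and the supernatant accumulates it, so a smaller early burst should remain visible. Translational control and shedding mean that the protein need not follow the transcript exactly.

We therefore expect both measurements to fall in polymer-treated wells. Normalised TNF transcripts at 3 hours should be about half those with lipopolysaccharide alone, and secreted TNF at 24 hours should be clearly lower, by a broadly similar but less predictable amount. Both should remain above the unstimulated controls.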